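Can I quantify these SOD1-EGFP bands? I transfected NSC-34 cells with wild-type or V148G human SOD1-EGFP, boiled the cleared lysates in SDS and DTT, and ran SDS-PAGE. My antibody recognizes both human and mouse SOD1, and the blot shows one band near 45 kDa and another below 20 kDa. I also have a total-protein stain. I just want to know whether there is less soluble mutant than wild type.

Rejecting this blot because of its tag would waste usable data. SOD1-EGFP does crowd mouse SOD1 on 7.5% Tris-glycine native activity gels, where charge and shape influence migration, and that assay calls for tdTomato. You denatured your samples, so they separate mainly by mass, and your fusion sits well above the mouse protein.

Keep EGFP and quantify normally. Using an exposure in the linear range, subtract background from the upper band, divide by that lane's total protein, and compare V148G with wild type across independent transfections.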